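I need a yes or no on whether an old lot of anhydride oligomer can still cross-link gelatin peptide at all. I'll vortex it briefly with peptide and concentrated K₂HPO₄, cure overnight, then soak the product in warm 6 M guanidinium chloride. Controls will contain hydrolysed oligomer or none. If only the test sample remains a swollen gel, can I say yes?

Your reaction starts while a concentrated ingredient is still dispersing, which can lock unevenness into a solid. That may well happen here. The phosphate precipitates the peptide, probably by salting out, and adding oligomer before mixing has cleared it lowers the modulus.

To mislead you, though, that loss would have to bear on your conclusion, and you are asking only whether a network exists. Patchy mixing cannot make dead oligomer form covalent bonds, while the soak and controls exclude mere aggregation. Even a weak gel that survives would answer you. So yes, that outcome would show cross-linking activity, and you can run the test as written.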